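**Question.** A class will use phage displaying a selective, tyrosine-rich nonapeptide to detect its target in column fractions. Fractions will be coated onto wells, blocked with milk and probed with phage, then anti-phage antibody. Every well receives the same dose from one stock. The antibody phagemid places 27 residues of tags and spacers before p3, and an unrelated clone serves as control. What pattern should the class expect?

**Model answer.** Differences in phage titre cannot distort the profile, because all wells receive identical input.

More important is that a small binder is being trusted to keep its selectivity inside a larger construct. Neighbouring residues bring their own charge and bulk, and can change its interactions. Thus a FLAG tag can stop the enzyme ProcM from forming a ring in a peptide, possibly through its charge.

Here the neighbour is the tagged linker, and the class may see signal even in target-free fractions, suggesting falsely that the target elutes everywhere. An aromatic peptide and a long linker can together bind blocked wells, though why and how often are unknown. A clean unrelated clone lacks that combination and cannot exclude it.

Before blaming the peptide or column, replace the linker with three alanines, removing tags and any amber codon. Compare matched virion dilutions of both constructs on target and milk alone. Probe the fractions with the short version if it loses background and retains target binding.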